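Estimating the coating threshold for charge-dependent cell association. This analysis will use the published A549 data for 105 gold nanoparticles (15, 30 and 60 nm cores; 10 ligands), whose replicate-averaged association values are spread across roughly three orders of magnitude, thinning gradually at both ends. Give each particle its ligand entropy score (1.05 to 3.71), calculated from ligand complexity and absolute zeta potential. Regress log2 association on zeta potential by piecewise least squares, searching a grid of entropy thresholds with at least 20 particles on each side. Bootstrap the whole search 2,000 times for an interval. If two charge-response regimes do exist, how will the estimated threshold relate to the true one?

Least squares can be pulled towards a split that isolates a few extreme particles. Here, however, three orders of magnitude become about ten log2 units, the tails thin gradually, and each side must contain at least 20 particles, so isolated values are unlikely to dictate the split. Misplacing the threshold assigns particles to the wrong line and raises the residual error, which favours the correct division. Resolution depends on the contrast between regimes and the gaps between neighbouring scores, and the bootstrap gives an approximate measure of that uncertainty. If the regimes are distinct and their boundary lies within the searched range, the estimate should fall near the true threshold.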